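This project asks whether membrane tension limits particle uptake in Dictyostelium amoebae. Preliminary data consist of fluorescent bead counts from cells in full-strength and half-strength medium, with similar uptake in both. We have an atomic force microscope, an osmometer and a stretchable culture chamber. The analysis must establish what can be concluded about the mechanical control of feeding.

A quick reading would declare uptake insensitive to tension, although half-strength medium may not have raised tension at all. Stimulated HL-60 cells can maintain tether force and polarity when taken from 280 to 140 mOsm, yet tighten and depolarize at 70. Support for that pattern is limited, findings across laboratories are mixed, and the doses cannot be assumed to transfer to amoebae. We will therefore locate the effective dose ourselves, as should anyone reusing this plan.

1. We will measure the starting osmolarity C₀ and pilot several targets C, including half and a quarter of C₀. Water added to volume V will equal V(C₀/C − 1). Any chemoattractant will stay at a fixed concentration.
2. We will image first, treating persistent leading edges as a hint of compensation.
3. Each cell will be probed before and about five minutes after dilution. A concanavalin A-coated cantilever will touch it at 100 pN for 5–10 seconds, withdraw 10 µm and hold. The step at rupture gives the static force F.
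4. We will exclude traces with several steps, which reflect several tethers, and tethers surviving beyond 15 seconds, which actin can invade.
5. Apparent tension will be calculated as T = F²/(8π²B). We will provisionally assume a constant bending rigidity B of 2.7 × 10⁻¹⁹ J.
6. The deciding criterion will be a reproducible within-cell rise in force. The smallest dilution meeting it will be used for uptake assays. If none qualifies, we will extend the series. A flat reading will not rule out slight or transient changes.
7. We will examine membrane loss of the SCAR/WAVE complex and TORC2 activity as supporting readouts, pending validation in amoebae. Any mutant strains will also be compared before dilution, since severe shock can mask baseline differences.
8. Because dilution has other consequences, uptake effects will be retested with 40% radial stretch, verified by tether force. Cells plated on pre-stretched substrate will serve as controls.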